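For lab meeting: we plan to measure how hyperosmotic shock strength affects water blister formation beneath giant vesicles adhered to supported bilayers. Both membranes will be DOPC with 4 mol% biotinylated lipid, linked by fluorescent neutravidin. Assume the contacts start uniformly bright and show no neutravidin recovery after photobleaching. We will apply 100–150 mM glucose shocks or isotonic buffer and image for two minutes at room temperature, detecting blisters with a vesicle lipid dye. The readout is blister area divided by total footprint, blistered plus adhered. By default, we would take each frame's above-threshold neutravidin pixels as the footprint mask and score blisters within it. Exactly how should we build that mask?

My denominator has to include both blistered and adhered membrane, so I need to know whether neutravidin will still mark a place once it blisters. At about 0.7 nm² per lipid, 4 mol% gives one biotin per 18 nm², while a neutravidin covers roughly 25–30 nm². The contact could therefore be nearly close-packed, consistent with the lack of recovery. If that layer stayed put, the default mask would work.

However, photobleaching only tests mobility at rest. A 100–150 mM shock supplies up to 0.25–0.37 MPa, or roughly 6–10 pN per densely packed linker. Acting over a few nanometres, that is several kT, and the load concentrates at blister rims. The anchors sit in fluid DOPC, so I can't count on them resisting sideways displacement or extraction for two minutes. Packing may limit blister growth, but those that open could well be depleted of neutravidin. An intensity mask would then discard the very areas I want to count. If 30% of the footprint blistered and two thirds of that went dark, I would report 10/80, or about 13%, and the error could grow with shock strength.

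Could I just freeze the pre-shock mask? Taking a water permeability of tens of micrometres per second, a vesicle of 10 µm radius can lose several percent of its volume within ten seconds. It may then spread or retract, so the outline needs updating. Bleaching matters less, since I only need to locate the edge against each frame's background.

The risk that decides this is undercounting blisters because they become holes in the mask. I would trace the outer boundary of the neutravidin contact in every frame, fill all enclosed holes, and score blisters independently in the lipid channel within that filled footprint. My one precaution would be to check rim indentations against the lipid and pre-shock images, retaining edge blisters while excluding membrane that has simply peeled away.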